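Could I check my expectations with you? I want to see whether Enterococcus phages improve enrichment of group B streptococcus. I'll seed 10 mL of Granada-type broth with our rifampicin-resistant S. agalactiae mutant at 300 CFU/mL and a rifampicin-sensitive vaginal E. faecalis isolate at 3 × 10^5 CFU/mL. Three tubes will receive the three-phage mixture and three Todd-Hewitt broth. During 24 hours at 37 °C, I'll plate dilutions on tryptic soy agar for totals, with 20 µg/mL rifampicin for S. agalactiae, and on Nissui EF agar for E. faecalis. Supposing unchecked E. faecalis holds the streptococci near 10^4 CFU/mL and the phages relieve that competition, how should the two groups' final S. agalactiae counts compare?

I picture a streptococcus entering this broth outnumbered a thousand to one. It starts dividing, but within several hours the enterococci approach saturation, consuming nutrients and acidifying the medium. On your assumption, it manages about five doublings before stalling. With phages present, successive rounds of lysis remove its competitors, so it can keep dividing. Phage-resistant enterococci may emerge later, but by then it has gained hours of growth.

Next I follow the cells onto the plates, where I wonder whether either could be counted as the other. A sensitive enterococcus landing on 20 µg/mL rifampicin stops transcribing, so essentially only spontaneous mutants form colonies. At a rough frequency of 10^-8 to 10^-7, a culture of 10^9 CFU/mL would contribute 10 to 100 CFU/mL. That is about 1% or less of the expected control count, and it would take an unusual early mutation to rival it. A streptococcus landing on EF agar meets a medium designed to select and distinguish enterococci. Any breakthrough could inflate the apparent enterococcal survivors, which a pure-culture streak would reveal, but it wouldn't alter the rifampicin counts.

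I also consider the wait in the dilution tube. An infected enterococcus may lyse there or meet phage on the agar, making the EF count somewhat low. The streptococcus should be untouched by these enterococcal phages, and its rifampicin resistance is a stable inherited trait, so it should still form a colony.

I therefore expect final S. agalactiae counts to be much higher with phages, roughly 10^7 to 10^9 CFU/mL against about 10^4 CFU/mL in the Todd-Hewitt controls. Reaching 10^8 takes only about 18 doublings, which fits comfortably into 24 hours. The exact plateau will depend on the mutant's fitness and any enterococcal regrowth, but the rifampicin plates should show a difference of several orders of magnitude.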